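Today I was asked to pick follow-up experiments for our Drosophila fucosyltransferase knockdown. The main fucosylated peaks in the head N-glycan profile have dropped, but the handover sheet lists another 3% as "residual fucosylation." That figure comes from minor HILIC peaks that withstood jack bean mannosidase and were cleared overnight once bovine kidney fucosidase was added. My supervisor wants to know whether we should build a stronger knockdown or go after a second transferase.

The natural first move would be to order a stronger RNAi line and chase the remainder. That could cost me months of crosses over a number that may not measure fucose. Kidney fucosidase can have up to about 0.2% β-N-acetylglucosaminidase in it. In a long incubation, this seems sufficient to expose GlcNAc-capped arms to mannosidase, wiping out minor glycans that no fucosyltransferase ever touched.

I'll go back to the labelled stock first. One portion gets glucosaminidase alone and another stays untreated, so any shift will reveal terminal GlcNAc. A third goes for mass spectrometry, where I can tell an extra GlcNAc (203.08 Da) from fucose (146.06 Da), or find both. Since I'm only suspecting the enzyme, I'll also see whether our lot uncaps a non-fucosylated standard at the same substrate amount, dose and duration.

Then I'll recalculate the residual from undigested areas, admitting only peaks with confirmed fucose. If these peaks have none, they justify neither fly experiment. If they do, I can start planning crosses.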